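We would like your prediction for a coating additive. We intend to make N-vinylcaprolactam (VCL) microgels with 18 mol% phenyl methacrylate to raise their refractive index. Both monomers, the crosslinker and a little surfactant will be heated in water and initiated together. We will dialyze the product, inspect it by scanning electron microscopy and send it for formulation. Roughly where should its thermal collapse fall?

Your question assumes that a slow monomer will be built into particles begun by a faster, much oilier one. In that kind of contest, the early polymer consists mostly of the fast component. The other may wrap around it later, or may remain in the water and be washed away.

Phenyl methacrylate should take the lead, and its ring sits directly on the ester. If VCL follows it into the particles, a collapse around or somewhat below 32 °C is reasonable. If not, you will send off an unresponsive latex that looks fine under the microscope, and the formulation may get the blame.

I raise this because pyrazole methacrylamides with their rings near the backbone can yield uniform, virtually VCL-free particles from a 15 mol% batch feed. The chains probably become too water-repellent for VCL to participate. Your monomer is different, and long-spacer pyrazole methacrylates incorporate as intended. Whether the spacer or the ester protects them is unresolved, so your case needs testing.

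Before shipping anything, measure hydrodynamic size at 20 and 50 °C. If both size and polydispersity climb, suspect aggregation, which can hide a collapse. Also take proton NMR of weighed, dried product with an internal standard, making sure that neither solvent nor standard overlaps the phenyl signals. A steady size and no poly(VCL) signals would mean that VCL was left out. In that event, reduce the phenyl methacrylate or hold it back for about three minutes after initiation, and adjust that interval by the composition you find.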